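A reporter confined to the endoplasmic reticulum is meant to show which root cells use a promoter. With mCherry, however, some protein stays free and enters adjacent cells, enlarging the apparent domain. Botanists therefore credit only cells with a clear reticulum pattern. More generally, when label can wander, its pattern says more than its brightness.

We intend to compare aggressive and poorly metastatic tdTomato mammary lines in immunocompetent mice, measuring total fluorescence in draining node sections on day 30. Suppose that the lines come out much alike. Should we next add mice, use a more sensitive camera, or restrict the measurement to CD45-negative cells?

All three options still treat fluorescence as proof of origin, although exported protein adds signal wherever it is kept. The tumour here is the expressing root cell, and host cells in the node are its neighbours. Their borrowed glow pulls the ratio between lines towards one, and more mice or sensitivity would only measure that distorted ratio better.

As in roots, the next step is to examine pattern, though the telltale pattern differs. Tumour-derived tdTomato coats follicular dendritic cell networks with or without metastasis, and these cells survive a CD45-negative filter. Stain for CD21/35 and IgD to find the networks and their follicles, then exclude their lacy signal and any puncta in macrophages. Collect nodes at matched primary tumour sizes, and compare burden as 100 × summed area of confirmed, intact tumour cells / summed node area.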